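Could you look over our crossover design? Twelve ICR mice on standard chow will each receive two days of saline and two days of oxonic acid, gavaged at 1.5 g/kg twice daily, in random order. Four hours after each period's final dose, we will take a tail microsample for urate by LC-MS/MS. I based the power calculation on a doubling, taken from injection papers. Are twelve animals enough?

Revisit the doubling before counting animals. Your regimen can leave ICR plasma urate near saline values at four hours, apparently because uricase is only partly inhibited. Pairing and mass spectrometry improve precision, but your expected ratio is still about one.

First, run a pilot with saline, inhibitor, inosine, and both compounds together, using 1.5 g/kg inosine per dose. Expect the combination to reach only about 120 µM. Collect blood at roughly one, two, four and eight hours to catch any early peak, dilute plasma straight into ice-cold 5% perchloric acid, and run it within a day. The evidence is limited and laboratories disagree, so calculate your sample size from the difference and variability you observe.

Next, set the washout. Urate falls toward baseline over one to three days after the combination stops, so verify recovery before the second period.

A precursor is not always necessary. In Kunming mice, seven days of oral potassium oxonate at 250 mg/kg daily can raise urate, but the accompanying kidney injury could carry over between periods.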